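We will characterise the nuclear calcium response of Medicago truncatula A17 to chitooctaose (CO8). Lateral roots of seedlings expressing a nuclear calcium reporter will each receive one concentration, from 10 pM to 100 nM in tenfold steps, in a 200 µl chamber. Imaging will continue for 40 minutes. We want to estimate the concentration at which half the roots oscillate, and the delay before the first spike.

Dose will be analysed as initial concentration, because such roots deplete CO8 by around half within 10 minutes. We will not rescale doses for this, since fragments of four or more sugar units are also active.

Roots at each dose will be randomised to two arms. One will receive 1 mM acetazolamide for 30 minutes before CO8 and throughout imaging, which slows the depletion. The other will receive 0.1% DMSO, with solvent equal in both arms. Each arm will include roots without CO8, although the drug alone does not trigger oscillations.

For each arm, we will fit the proportion of responding roots against log initial concentration. Delay will be analysed as time to first spike, with silent roots censored at 40 minutes.

Acetazolamide brings oscillations forward and increases sensitivity to CO8. Whether it does so by sparing CO8 or by acting on the root is unsettled, so neither midpoint will be described as intrinsic sensitivity. We will report both with confidence intervals, and take the solvent arm as the natural response.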